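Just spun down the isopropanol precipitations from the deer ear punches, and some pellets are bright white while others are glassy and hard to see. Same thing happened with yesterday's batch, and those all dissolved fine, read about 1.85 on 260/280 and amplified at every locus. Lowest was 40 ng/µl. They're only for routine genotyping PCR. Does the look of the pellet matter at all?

No, not for routine genotyping. Yesterday's batch looked the same and gave good ratios, plenty of DNA and amplification at every locus, which is the test that counts.

Isopropanol pellets are often glassy. White ones usually just contain more material or a little coprecipitated salt, and ear punches vary enough to give you both in one batch.

Carry on as you did yesterday, taking care not to lose the clear ones:

- Keep the tube hinges facing outward when you spin, and draw the liquid off from the opposite side.
- Wash with 0.5 to 1 ml of 70% ethanol and spin for five minutes before removing it, since the pellets can come loose. They often become easier to see at this stage.
- Air dry for five to ten minutes and resuspend in your usual volume, running the buffer down the hinge side even if the tube looks empty.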